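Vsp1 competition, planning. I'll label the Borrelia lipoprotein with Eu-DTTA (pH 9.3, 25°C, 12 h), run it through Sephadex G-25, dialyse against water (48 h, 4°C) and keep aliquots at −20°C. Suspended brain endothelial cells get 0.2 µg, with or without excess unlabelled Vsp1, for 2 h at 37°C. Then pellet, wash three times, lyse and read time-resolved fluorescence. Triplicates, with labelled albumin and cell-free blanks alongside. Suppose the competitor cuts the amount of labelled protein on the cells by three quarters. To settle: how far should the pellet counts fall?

The counts should fall by about three quarters. Enhancement solution releases europium from the label and gives a signal proportional to the amount present, so a quarter as much labelled Vsp1 on the cells should give a quarter of the signal above background.

The reader cannot tell whether that europium arrived on protein, though. Any left over from labelling or shed in storage would be indifferent to unlabelled Vsp1, adding a fixed floor and shrinking the apparent competition. To matter, it would have to be abundant in the stock and also stay with the cells through the washes.

Neither is likely. The chelate is well under 1 kDa, so G-25 separates it from the protein, and 48 h of dialysis removes most of the remainder. Eu-DTTA holds its metal well in frozen storage and over 2 h near neutral pH. Loose chelate is hydrophilic and has little reason to bind cells. If each wash leaves roughly 5% of the liquid behind, three washes dilute it about 8,000-fold. Even if free label made up a tenth of the pellet signal, the fall would only shift from 75% to about 68%. The cell-free blanks will show what sticks to the tubes, and labelled albumin will show how much label the cells retain nonspecifically.

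The straightforward reading holds. After blank subtraction, expect the competed pellets to give about 25% of the uncompeted counts, a fourfold drop.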